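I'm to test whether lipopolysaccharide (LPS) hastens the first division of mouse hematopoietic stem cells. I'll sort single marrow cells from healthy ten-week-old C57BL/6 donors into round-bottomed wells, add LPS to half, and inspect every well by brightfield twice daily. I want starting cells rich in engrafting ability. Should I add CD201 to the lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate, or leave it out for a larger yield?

An identifying stain and a stressful treatment in one experiment make me pause. If treatment strips away the stain's target, the affected objects never get scored. In cultured axons, an actin-stabilising drug leaves some stretches without the scaffold protein spectrin, for unknown reasons, so examining only stained stretches flatters the drug. Likewise, CD201 drops within four hours of injecting mice with LPS, and requiring it then makes a stable stem cell population look depleted.

For that to happen, though, treatment has to come before selection. My cells meet LPS only once they are in their wells, and afterwards I find them by shape. A cell could lose all its CD201 and I would still see it divide.

I'll include CD201, since positive cells from unchallenged donors engraft better, and fill all the wells from that one gate.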